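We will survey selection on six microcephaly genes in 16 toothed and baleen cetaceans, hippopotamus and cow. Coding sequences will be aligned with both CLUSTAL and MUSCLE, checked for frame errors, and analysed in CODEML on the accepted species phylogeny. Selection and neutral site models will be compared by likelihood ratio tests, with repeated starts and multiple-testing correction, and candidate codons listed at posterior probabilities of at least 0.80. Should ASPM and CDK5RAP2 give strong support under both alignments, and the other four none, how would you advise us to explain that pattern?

One concern is that a gene's history may differ from the species tree, particularly among rapidly diverging dolphins or rorquals. Imposing the wrong tree can make one substitution look like several, inflating the apparent rate at that codon. However, such conflicts mostly involve short branches carrying few changes, and they affect synonymous sites too. To create strong support, they would have to account for much of the repeated amino acid change in both genes. That is unlikely, although individual candidate codons could be affected. Rerunning the two genes on their own trees is an easy check.

Unequal power also deserves attention. ASPM and CDK5RAP2 are among the longest microcephaly genes, so they offer more substitutions to test, and cetacean divergence is modest. Weak selection could therefore be missed in the other four. This limits the contrast between genes, but length alone does not generate strong false positives. Misalignment could, but closely related sequences, frame checks and agreement between aligners make it an unlikely cause.

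The best explanation is that a subset of codons in ASPM and CDK5RAP2 has undergone recurrent positive selection in the sampled lineages, while the other four genes show no detectable evidence of it. Codons near the 0.80 threshold should be presented as tentative, with those above 0.95 distinguished. Because site models pool all branches, including hippopotamus and cow, assigning the selection to particular whale lineages would need branch-site tests. A connection with brain size remains a hypothesis, since both genes also act in dividing cells outside the brain.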